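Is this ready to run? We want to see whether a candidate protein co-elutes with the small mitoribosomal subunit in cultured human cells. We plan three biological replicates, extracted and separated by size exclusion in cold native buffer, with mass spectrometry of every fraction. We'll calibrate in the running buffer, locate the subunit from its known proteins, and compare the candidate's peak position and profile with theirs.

Your readout depends on partners staying together through extraction, and a preparation that pulls them apart can make bound proteins look free. This particle is a known casualty in one version of the experiment. After heavy formaldehyde fixation and SDS extraction, its proteins elute as monomers while many cytosolic complexes survive, probably because it acquires too few crosslinks. In that workflow, fixation has to be verified compartment by compartment.

That failure needs a denaturant, however, to break the contacts that were never covalently secured. Your buffers are native throughout, and these proteins do co-elute in native extracts, so crosslinking efficiency doesn't enter into it.

Run the plan as written. Look for the known proteins together in the early fractions, and take a reproducibly matching candidate peak as support for association, though not proof of binding.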